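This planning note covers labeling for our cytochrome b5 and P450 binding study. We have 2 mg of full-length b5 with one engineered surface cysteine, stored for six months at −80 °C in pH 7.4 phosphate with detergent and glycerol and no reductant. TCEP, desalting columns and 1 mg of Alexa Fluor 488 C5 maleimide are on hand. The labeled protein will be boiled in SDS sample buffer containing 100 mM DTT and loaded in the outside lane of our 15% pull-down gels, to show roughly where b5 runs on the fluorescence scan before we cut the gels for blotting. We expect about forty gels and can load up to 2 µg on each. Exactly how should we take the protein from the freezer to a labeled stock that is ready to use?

What does this stock have to do? It only has to give a visible band near b5. Forty gels at 2 µg need 40 × 2 = 80 µg, so I can label a small portion.

Could the cysteine have oxidized over six months? Some may have, which would normally call for TCEP and desalting. But taking b5 as about 16 kDa, 2 µg ÷ 16,000 g/mol is 125 pmol. Even 1% labeling gives 1.25 pmol, ample for a fluorescence scanner. Any disulfide dimer will simply stay unlabeled and be reduced in the sample buffer.

Will boiling in DTT remove the dye? The linkage is a thioether, which largely survives brief boiling. The dye's small mass hardly matters for a rough marker, and lost binding activity doesn't matter at all.

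Must I remove free dye? Once quenched, it should run near the front of a 15% gel, well below b5, and I can keep the excess small.

So what would I do? I would skip both TCEP and desalting. Thaw the protein on ice, take 200 µg (200 µg ÷ 16,000 g/mol = 12.5 nmol), and refreeze the rest. Dissolve the dye, about 720 g/mol, in 140 µL of dry DMSO, giving 1.39 µmol ÷ 140 µL, or about 10 mM. Add 2.5 µL (10 mM × 2.5 µL = 25 nmol) to the protein in its storage buffer, and leave it for two hours at room temperature in the dark.

Quench by bringing it to 1 mL in SDS sample buffer with 100 mM DTT final, giving 200 µg ÷ 1,000 µL = 0.2 µg/µL. Freeze 20 µL aliquots at −80 °C, protected from light. For each gel, boil one for three minutes and load 5 µL, adjusting to taste after the first scan.

I am very confident that this will give a clear marker for all forty gels.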